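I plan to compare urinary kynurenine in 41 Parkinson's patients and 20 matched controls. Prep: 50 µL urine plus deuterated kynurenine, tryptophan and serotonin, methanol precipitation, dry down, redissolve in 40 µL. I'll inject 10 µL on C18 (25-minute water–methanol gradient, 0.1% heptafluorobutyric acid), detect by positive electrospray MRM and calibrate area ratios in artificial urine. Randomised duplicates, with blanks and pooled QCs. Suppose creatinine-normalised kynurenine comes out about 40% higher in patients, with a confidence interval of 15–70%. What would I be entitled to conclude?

Urine varies widely in salt and other solutes, and artificial urine won't reproduce all of their effects on electrospray. Could that create a 40% difference? It would have to alter the ratio of kynurenine to its internal standard, and do so differently in patients and controls. Deuterated kynurenine goes in before preparation and elutes almost together with the analyte, so suppression or enhancement affects both nearly equally and cancels. Any residual from a slight deuterium retention shift should be far smaller than this effect. Randomisation spreads instrument drift across the groups, and creatinine normalisation allows for urine dilution.

With acceptable blanks and QCs, I can therefore treat the difference as real. The interval excludes no difference, although it leaves the size fairly uncertain.

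I would be entitled to conclude that urinary kynurenine relative to creatinine is higher in these Parkinson's patients than in matched controls, by about 40%, with 15–70% compatible with the data. This is a group-level association and does not establish its cause.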